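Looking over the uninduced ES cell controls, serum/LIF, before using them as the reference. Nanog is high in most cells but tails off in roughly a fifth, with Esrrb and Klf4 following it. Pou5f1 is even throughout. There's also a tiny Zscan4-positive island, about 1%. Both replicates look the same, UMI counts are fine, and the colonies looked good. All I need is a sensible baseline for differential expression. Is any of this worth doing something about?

No, this is what healthy serum/LIF cultures look like, and you can use them as your reference. Nanog fluctuates under these conditions, with Esrrb and Klf4 tracking it, and even Pou5f1 supports those cells still being pluripotent. The Zscan4 island is the familiar transient 2C-like state, and 1% is typical.

Keep both populations, since your induced cells started from the same mixture. Trimming the controls alone would create artificial differences. For the comparison, I would do the following:

1. Apply the same QC approach to control and induced samples, and leave the Nanog gradient unregressed.
2. Sum raw counts per replicate and use edgeR or DESeq2, including batch if the samples were paired. Two replicates give limited power, so concentrate on sizeable, consistent changes.
3. Record the Nanog-low and Zscan4-positive fractions in each sample. A shift in their proportions can look like gene regulation, so if your top hits are naive markers or 2C genes, repeat the comparison within matched states to see which it is.

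The Zscan4 genes are the likeliest to give you a misleading fold change, because a few cells supply nearly all their counts. If they turn up, check how many cells are behind the result. There is no need to sort, regrow or switch to 2i, which would give you a different baseline from the one your experiment used.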